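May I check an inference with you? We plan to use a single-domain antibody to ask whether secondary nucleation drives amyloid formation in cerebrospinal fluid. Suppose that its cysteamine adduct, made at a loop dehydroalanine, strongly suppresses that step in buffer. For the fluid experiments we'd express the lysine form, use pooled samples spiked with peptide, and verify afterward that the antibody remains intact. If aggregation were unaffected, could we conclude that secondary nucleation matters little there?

Degradation in the fluid is what most people would raise, and your check for intact antibody covers it. My concern is that you would characterize one probe and then use a substitute of different origin. A negative result speaks about a process only if the probe can act on it, and that ability may depend on structural side effects of how the original was made.

Your characterized probe has lost and regained a stereocenter, leaving D and L forms. Its replacement will be entirely L, and will have escaped any reshaping of the loop during modification. Which difference matters, if either, is unresolved. But an ineffective antibody would give exactly the result you describe, and you could dismiss a pathway that actually dominates.

You therefore couldn't draw that conclusion yet. The inhibition gained from a cysteamine adduct can disappear when lysine is encoded instead, and giving the lysine protein the same chemical treatment need not restore it. This is documented at only one site, so test yours directly.

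In buffer, run the parent, the adduct, and treated and untreated lysine forms in one dilution series. Fit unseeded curves for the products of the elongation constant with the primary and secondary nucleation constants. Then use about 30% preformed seeds to isolate elongation. Take the lysine form into the fluid only if it suppresses the same step at the same doses as the adduct. Until then, use the chemically modified antibody, from a batch whose activity you have confirmed.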